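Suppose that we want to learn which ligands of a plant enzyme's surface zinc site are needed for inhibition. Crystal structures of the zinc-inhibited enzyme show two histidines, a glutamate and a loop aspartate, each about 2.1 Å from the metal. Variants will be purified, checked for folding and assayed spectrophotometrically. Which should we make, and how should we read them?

Misfolding could confuse the comparison, but is already being checked. The job resembles testing a predicted contact through activity, where a substitute's own properties can lend support to a wrong guess. At dopamine transporter D206, probably not a ligand, lysine and cysteine can shift inhibition although alanine is silent. Results there vary by laboratory, and such a prediction needs checking against other candidates and structures.

That error requires an uncertain contact for the mutants to rescue. Here all four contacts are observed at bonding distance, so the structural check is already satisfied.

Make the usual four single alanine mutants. Titrate each active, folded variant beside wild type from submicromolar to millimolar zinc, and report the potency and depth of inhibition. If one is silent, conclude that this ligand is dispensable for inhibition. No further substitutions are needed.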